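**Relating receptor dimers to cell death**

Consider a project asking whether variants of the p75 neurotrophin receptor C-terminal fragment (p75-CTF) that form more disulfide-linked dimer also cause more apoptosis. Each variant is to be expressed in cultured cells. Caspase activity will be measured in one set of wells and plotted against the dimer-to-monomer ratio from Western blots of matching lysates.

Such a plot is only as sound as its band ratios. Although omitting reductant protects the Cys257 disulfide, it can leave p75-CTF smeared along the lane with little monomer. Dividing by that faint band may make a variant look highly dimeric when its cells were not short of monomer.

Samples that run cleanly should stay in reductant-free buffer. For a panel that smears, the starting condition is 1% β-mercaptoethanol, which appears to remove smearing while dimer persists. Verify it by bringing two equal portions of a dimer-containing lysate to final concentrations of 0% and 1%. Heat them together and run them on one gel, several lanes apart because reductant diffuses. A usable condition gives a cleaner lane and an undiminished band near 50 kDa.

This outcome does not guarantee that every dimer survived, so the plot cannot specify what percentage of cellular dimer accompanies death. It can show whether relative dimer levels track caspase activity. Prepare all variants under the one verified condition, state its final reductant concentration, and plot each ratio relative to wild type.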